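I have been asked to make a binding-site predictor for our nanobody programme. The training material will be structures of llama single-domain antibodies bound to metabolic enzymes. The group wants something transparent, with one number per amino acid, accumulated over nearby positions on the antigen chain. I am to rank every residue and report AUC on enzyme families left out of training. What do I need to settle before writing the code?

These labels come from solving a complex and marking the antigen residues close to the nanobody. Everything else becomes a negative, both the untouched surface and the interior. My AUC will therefore compare contacts against plenty of buried residues.

I might be inclined to clean those out before making the table. With summed propensities on antibody-bound chains, though, that lowers all-residue AUC. Trimming at 1% relative accessibility barely matters, trimming at 5% costs a few hundredths, and trimming at 10% costs almost a tenth. I couldn't rely on a separate exposure term either, as some loss survives refitting. Nanobodies have their own binding habits, so I'll treat this as my expectation here and verify it.

First, I'll assign homologous enzymes to the same fold and keep all fitting away from the test fold.

Second, I'll calculate each amino acid's share of the contacts and its share of all remaining residues. The log of the first share divided by the second is its table entry.

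Third, I'll total those entries around every position, out to roughly 22 Å in Cα distance, reducing the weight from 1 to 0.2 on the way out. I won't smooth along the sequence.

Fourth, I'll subtract a count of neighbours in the hemisphere that the side chain points into, with its radius and weight tuned. I expect only about 0.01 AUC from that.

Finally, where possible, I'll also score biological assemblies and take other known epitopes out of the negatives, which together should lift measured AUC a little. The benefit of unfiltered counts isn't established for assemblies, so my comparison with a filtered table will use single chains from the same withheld families.

Only a consistent win across those families would persuade me to filter. I'm writing the counter to include every non-epitope residue.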